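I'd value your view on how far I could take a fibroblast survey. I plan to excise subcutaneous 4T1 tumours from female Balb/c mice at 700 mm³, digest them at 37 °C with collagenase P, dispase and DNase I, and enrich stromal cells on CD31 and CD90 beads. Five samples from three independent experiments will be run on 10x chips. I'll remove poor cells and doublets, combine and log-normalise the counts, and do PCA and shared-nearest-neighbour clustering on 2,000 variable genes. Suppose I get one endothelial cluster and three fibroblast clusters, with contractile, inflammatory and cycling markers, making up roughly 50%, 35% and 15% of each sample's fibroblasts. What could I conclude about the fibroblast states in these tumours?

You could conclude that these tumours reproducibly contain three transcriptional states among the fibroblasts you recover: contractile or myofibroblast-like, inflammatory and cycling, at about 50%, 35% and 15%.

My first thought is whether combining separately prepared samples without batch correction could have made the clusters. If it had, though, each cluster would be drawn mainly from particular samples or experimental days. Yours would each appear in all five samples, in about the same proportions, across three independent experiments. That means the divisions lie within every preparation, so differences between batches can't explain them. The markers also form recognisable fibroblast programmes, which fits that reading. I'd show the embedding coloured by sample alongside the per-sample proportions, and keep the clustering as planned.

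As for how far to take it, I'd keep your word "states", since a snapshot doesn't establish separate lineages, and the cycling cells may be dividing members of either other group. Give the percentages as shares of the CD90-enriched fibroblasts from 700 mm³ tumours.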